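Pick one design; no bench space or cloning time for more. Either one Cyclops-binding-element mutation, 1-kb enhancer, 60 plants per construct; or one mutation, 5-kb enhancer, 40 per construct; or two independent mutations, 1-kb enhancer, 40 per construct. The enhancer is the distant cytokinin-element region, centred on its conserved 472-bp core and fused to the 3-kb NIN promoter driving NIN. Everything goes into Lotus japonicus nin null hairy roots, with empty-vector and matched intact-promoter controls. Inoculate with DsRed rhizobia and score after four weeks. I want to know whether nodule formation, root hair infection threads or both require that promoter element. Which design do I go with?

What you will count is nodules and red infection threads on roots whose only working NIN comes from your construct. To read a missing structure as a requirement for the Cyclops element, the intact construct must produce that structure, and the mutation must take it away. Extra plants and a second mutation both strengthen the second step. All three designs depend on the first.

For infection threads, rescue is reasonably likely, since the proximal promoter carries the Cyclops input used in the epidermis. Nodules also need NIN in the inner root layers, which is what the distant cytokinin region is meant to supply. The assumption is that 1 kb around the conserved core supplies enough. Conservation suggests that those 472 bp matter, but it does not show that they suffice in Lotus when moved next to a shortened promoter. Cytokinin response sites and supporting elements can be spread through less conserved flanking DNA, and you describe no rescue with the short fragment.

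If that fragment falls short, intact and mutant constructs will both give few or no nodules. Your controls would reveal the failure, but half your question would go unanswered, with no time to reclone. Sixty plants would do little for a baseline near zero, and two mutations would be equally uninformative against it.

The 5-kb version has costs. A larger construct may transform somewhat less efficiently, though the added 4 kb is routine for Agrobacterium, and the matched control bears the same burden. Forty plants instead of sixty widens the standard error by about 22%, which matters for subtle effects but should not hide a requirement. A single mutation could leave residual binding or disturb an overlapping site, a real limit on interpretation, but a smaller one than having no nodules to compare. The longer enhancer cannot guarantee rescue either, but it retains everything in the short one and is more likely to include whatever else is needed.

Go with one mutation, the 5-kb enhancer and 40 plants per construct.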